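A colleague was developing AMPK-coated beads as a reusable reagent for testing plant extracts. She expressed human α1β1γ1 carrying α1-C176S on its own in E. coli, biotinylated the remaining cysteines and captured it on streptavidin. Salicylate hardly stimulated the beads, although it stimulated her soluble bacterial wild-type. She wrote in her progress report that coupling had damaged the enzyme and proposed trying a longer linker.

This comparison cannot establish coupling damage. Bacterial wild-type carries autophosphorylation on roughly 60% of β1-Ser108, which stabilises the salicylate pocket. C176S lacks it despite being functional, so a weak response was expected before biotinylation. That expectation rests on limited evidence, and she should confirm it with pSer108 and total β1 blots. She should then treat the mutant with CaMKK2 and MgATP until Thr172 and Ser108 phosphorylation plateau, split the batch, and couple half. Only a poorer response from the coupled half would justify changing the attachment chemistry.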